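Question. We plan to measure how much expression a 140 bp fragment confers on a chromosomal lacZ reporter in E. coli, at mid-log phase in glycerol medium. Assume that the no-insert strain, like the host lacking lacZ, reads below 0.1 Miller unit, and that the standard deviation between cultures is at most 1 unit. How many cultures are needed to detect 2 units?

Model answer. A small signal is being judged against a control presumed silent. If such a control has activity of its own, subtraction removes real signal, and replication cannot restore it. In immunology, a control protein that leaves T cells quiet when fixed to a plate can, for unknown reasons, activate them at high doses when dendritic cells are present.

An empty reporter can hide a weak promoter, but only by reading appreciably above the insert's true background. This one reads below 0.1 unit, so it can conceal at most a twentieth of the target.

Subtract it as usual. For a difference of two standard deviations, six independent cultures per strain give over 80% power in a two-sided t-test at 5%.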